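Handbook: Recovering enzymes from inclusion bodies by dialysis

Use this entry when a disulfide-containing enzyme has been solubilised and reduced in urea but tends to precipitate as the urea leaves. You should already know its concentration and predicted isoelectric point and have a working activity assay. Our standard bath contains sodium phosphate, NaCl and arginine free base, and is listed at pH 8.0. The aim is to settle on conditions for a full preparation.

1. Set 20 mM phosphate with 50 mM NaCl to pH 8.0 first, and only then add 8.71 g/L arginine free base. Expect a pH of about 10–10.5.
2. Record the cold reading and leave it uncorrected. The alkalinity may be part of what stops aggregation, so the customary final adjustment can undo the protection.
3. Take separate portions to pH 9 and pH 8 with HCl. Evidence for the benefit is thin and many proteins fold well near 8, so each needs its own comparison.
4. Dilute the urea in stages on ice, ending at 0.5 mg/mL protein or less, because crowded folding intermediates stick together.
5. Give one small bag per condition 16 cold hours, then 6–12 hours in fresh buffer. Use separate baths, since a shared one erases the pH differences.
6. Centrifuge, assay at one common pH and scale up whichever condition returns the most total activity. Solubility alone does not prove folding.
7. Try an aliquot in storage buffer before exchanging everything, as it may precipitate there.

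Alkali can damage proteins, so use fresh urea and keep exposure short. Omit the alkaline baths for alkali-sensitive enzymes or those with an isoelectric point near 10.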